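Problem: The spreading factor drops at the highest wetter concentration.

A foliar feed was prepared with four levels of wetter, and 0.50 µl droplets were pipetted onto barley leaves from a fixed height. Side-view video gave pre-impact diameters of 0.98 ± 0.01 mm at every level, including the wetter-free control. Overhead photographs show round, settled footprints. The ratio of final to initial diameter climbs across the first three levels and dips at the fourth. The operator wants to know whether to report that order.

The pre-impact diameter is 0.98 mm throughout, which is the size that half a microlitre of liquid should be. The diameter of a sphere of volume V is (6V/π)^(1/3), and 0.50 mm³ gives 0.985 mm.

This matters because pipetted surfactant solutions can carry air bubbles, apparently more often when concentrated. Air enlarges the imaged diameter D₀ without adding liquid, so the spreading factor β = D/D₀ can dip even while the footprint grows. Such droplets have to be ranked by wetted area at equal liquid volume. Here, however, the imaged size matches both the dose and the control at every level. The denominator is sound, and ordinary β is the right measure.

Proceed as usual:

1. Confirm that all footprints were photographed at the same time after impact. Volume and release height are already matched.
2. Measure each final diameter D, using the scale for the overhead camera.
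3. Divide D by that droplet's imaged D₀.
4. Calculate the mean β and its confidence interval at each level. If several droplets landed on one leaf, average them first and treat leaves as the replicates.
5. Rank the levels by mean β, and give the change at each concentration step with its uncertainty.
6. Examine the interval for the difference between the third and fourth levels. If it excludes zero, report that the strongest mixture spread less. Otherwise, report that the two could not be separated.

No air correction or repeat filming is needed. With equal starting diameters and round footprints, area carries the same information as β. Extra wetter does not always increase coverage, so a dip alone is no reason to reject the measurement. State that the order applies to single droplets on barley under these conditions, since nozzle sprays and retention were not measured.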